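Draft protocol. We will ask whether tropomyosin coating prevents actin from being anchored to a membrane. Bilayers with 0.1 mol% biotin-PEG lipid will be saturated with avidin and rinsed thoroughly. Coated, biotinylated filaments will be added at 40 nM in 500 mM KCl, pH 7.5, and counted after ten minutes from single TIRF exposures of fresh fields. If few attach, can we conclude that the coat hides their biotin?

Comments. Bleaching is the obvious threat to a filament count, but each field is exposed only once.

More troubling is that one buffer component is both concentrated and fixed. At such excess, even a slight interaction can govern the process being measured. In mass spectrometry, the ammonium acetate used for spraying proteins slows enzymatic iron-sulfur cluster assembly, possibly by competing for iron, although the spectra look clean.

Your equivalent is KCl, which probably weakens the pull of positive avidin on negative filaments. Uncoated actin covers avidin within minutes at 50 mM but scarcely binds at 1 M. For coated filaments at 500 mM, a low count is only a suspicion, but you could blame tropomyosin for the buffer's work.

Raising salt does not merely strip away nonspecific contacts. It can keep biotin from ever reaching its pocket, so revise as follows.

1. Load avidin at 50 mM KCl. Reserve 0.5–1 M for native streptavidin, or use neutravidin at either extreme.
2. Compare coated and uncoated filaments at 50, 150 and 500 mM, confirming that the coat stays on.
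3. Include biotin-blocked linker at each level to judge specificity, and move to neutravidin if it retains many filaments.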